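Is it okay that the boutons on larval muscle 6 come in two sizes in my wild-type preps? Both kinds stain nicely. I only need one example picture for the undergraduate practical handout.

Yes, that is exactly what wild type should look like. Muscle 6 is innervated by two glutamatergic motor neurons, and each makes its own kind of bouton:

- Type Ib (big) boutons are roughly 3 to 5 µm across and come from the neuron that supplies muscles 6 and 7. They are surrounded by a thick subsynaptic reticulum, so they stain strongly for Dlg.
- Type Is (small) boutons are roughly 1 to 3 µm across and come from a neuron shared among several ventral muscles. They often lie along longer, thinner branches and have much fainter Dlg staining.

For the handout, choose a flat, undamaged muscle 6/7 junction in segment A2 or A3 of a third instar larva, with the two types on clearly separate branches. A 40x objective usually fits the whole terminal. On a confocal, take slices about 0.5 to 1 µm apart and make a maximum projection, setting the exposure so that the small boutons are visible without saturating the big ones. If the students will use ordinary fluorescence microscopes, a picture from one of those will be easier for them to match to their own preps.

Label one bouton of each type, number the two muscles and add a scale bar. Anti-HRP alone in grayscale prints best, while green and magenta work well if you have a second channel.

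The caption could read: "Neuromuscular junction on muscles 6 and 7 of a wild-type Drosophila larva. Two motor neurons form the large (Ib) and small (Is) boutons, the swellings where glutamate is released."

If the students will be counting boutons, tell them whether to include both types, since the small ones are easily missed.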